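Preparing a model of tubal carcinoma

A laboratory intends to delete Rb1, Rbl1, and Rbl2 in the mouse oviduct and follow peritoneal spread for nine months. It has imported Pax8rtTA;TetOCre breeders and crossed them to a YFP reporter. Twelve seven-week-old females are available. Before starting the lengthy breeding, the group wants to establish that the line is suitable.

Select tissues by where the mutation could do damage, as well as by promoter expression and known leak. A survey confined to Pax8-expressing organs misses thymic epithelium, which recombines without doxycycline even when the oviduct stays unlabeled. RB family inactivation makes this epithelium proliferate, and the enlarged thymus can fatally impair breathing within roughly two months. Documentation of the leak is limited, so confirm it locally.

1. Give six females 2 mg/mL doxycycline in drinking water for two weeks, and leave six untreated.
2. Take thymus, oviduct, ovary, uterus, and kidney from all twelve. The untreated thymus is the decisive specimen.
3. Stain thymic sections for keratin, and divide YFP-positive epithelial cells by total epithelial cells. Including thymocytes would dilute the result.
4. Assess organs individually. Expect oviduct labeling only after induction, none on the ovarian surface, and thymic labeling in both groups.

Thymic labeling calls for a nine-month pilot of treated and untreated mutants, comparing breathing, thymus weight, and histology with Cre-negative littermates. Overgrowth requires earlier endpoints, a validated alternative such as an Ovgp1-based Cre, or transplantation of organoids recombined in culture.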